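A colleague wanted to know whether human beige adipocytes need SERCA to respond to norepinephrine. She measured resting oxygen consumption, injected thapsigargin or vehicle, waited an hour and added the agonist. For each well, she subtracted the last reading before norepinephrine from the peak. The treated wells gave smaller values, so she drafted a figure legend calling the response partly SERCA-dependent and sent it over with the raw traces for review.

That legend could report inhibition where none occurred. Thapsigargin can lift resting respiration while leaving the peak untouched, and her subtraction would count the whole lift as lost response. Subtracting thapsigargin-only wells would do the same. She should compare the readings before and after the drug to see whether her beige cells shift, then calculate peak minus pre-drug baseline for both groups. If those total rises match, she has not shown dependence. If the treated rise is smaller and toxicity is excluded, a role for SERCA is plausible.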